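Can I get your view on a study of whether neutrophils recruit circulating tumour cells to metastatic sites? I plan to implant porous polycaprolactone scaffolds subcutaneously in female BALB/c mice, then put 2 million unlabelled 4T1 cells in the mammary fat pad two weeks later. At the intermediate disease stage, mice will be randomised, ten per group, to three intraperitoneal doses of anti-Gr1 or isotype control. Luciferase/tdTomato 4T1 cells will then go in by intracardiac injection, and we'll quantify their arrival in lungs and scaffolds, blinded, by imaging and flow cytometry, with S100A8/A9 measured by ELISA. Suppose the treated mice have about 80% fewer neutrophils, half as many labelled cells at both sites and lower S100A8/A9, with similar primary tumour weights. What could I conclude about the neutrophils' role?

Attributing the difference to neutrophils requires that their loss be the only relevant change from the isotype group. Anti-Gr1 recognises Ly6C as well as Ly6G, so it can also deplete inflammatory monocytes and monocytic suppressor cells. The isotype leaves these intact, so their loss does not cancel. Although granulocytes greatly outnumber them in 4T1-bearing mice, inflammatory monocytes promote tumour cell extravasation and early survival. Dosing that removes 80% of neutrophils could plausibly remove enough monocytes to explain a substantial part of a twofold effect.

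Lower S100A8/A9 does not separate these explanations, because it would fall with neutrophil loss whichever population assisted the tumour cells. Agreement between lung and scaffold does not help either, since both draw on the same circulating myeloid cells.

Unequal tumour cell supply is a much smaller concern. Primary weights are similar, and both groups receive a fixed intracardiac dose of labelled cells, so differences in shedding cannot explain the counts. Those counts do, however, combine arrival with retention and survival up to harvest.

The supported conclusion is that anti-Gr1 treatment reduces tumour cell accumulation at both sites, implicating Gr1-positive cells without establishing a neutrophil-specific role. That claim needs an anti-Ly6G arm, ideally alongside a monocyte-directed treatment such as anti-CCR2. Both populations should be counted in lungs and scaffolds using staining that the depleting antibody cannot mask. A similar reduction with monocytes preserved would support a role for neutrophils.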